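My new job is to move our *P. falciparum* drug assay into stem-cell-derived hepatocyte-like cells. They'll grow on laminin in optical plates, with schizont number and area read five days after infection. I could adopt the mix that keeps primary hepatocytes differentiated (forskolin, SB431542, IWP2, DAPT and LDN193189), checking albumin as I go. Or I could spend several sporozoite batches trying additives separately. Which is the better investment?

The first route accepts a whole bundle on the strength of a stand-in measurement. That works only if the stand-in tracks what I care about, and a treatment touching many pathways has many chances to move one without the other. Albumin could reassure me while the parasites did badly, and I might write off a usable cell model.

There is reason to suspect this. In primary human hepatocytes, the five together preserve differentiation but support schizont numbers and size poorly, whereas IWP2, SB431542 and DAPT each help alone. With the cause unknown, I can't assume that either the penalty or the benefits transfer to my cells.

So I'll take the second route and judge by the parasites. Provided the cells tolerate serum-free Williams' E plus B27, I'll compare that base with 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT individually, and with the full mix. Each of three independent runs will use one cell batch and one sporozoite batch, with daily feeding before and after infection. I'll score counts, area and host nuclei, and keep the mix only if it surpasses both the base and the best lone additive.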